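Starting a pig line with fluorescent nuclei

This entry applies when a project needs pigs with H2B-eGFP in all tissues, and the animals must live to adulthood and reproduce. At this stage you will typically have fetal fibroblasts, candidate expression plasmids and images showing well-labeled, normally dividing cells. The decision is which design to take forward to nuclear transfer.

1. Avoid driving the fusion from CAG, because apparently normal cells and piglets can be followed by severe neurodegeneration at three to five months. Overexpression is suspected but unconfirmed.
2. Target promoterless IRES-H2B-eGFP to the ACTB 3′ untranslated region, because this preserves actin and gives healthy breeding animals.
3. Accept about half the CAG brightness, since that is enough to image chromosomes.
4. Clone and maintain heterozygotes, because the health of homozygotes is unknown.
5. Check founder and offspring gait well beyond five months before expanding, since early examinations miss delayed disease.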